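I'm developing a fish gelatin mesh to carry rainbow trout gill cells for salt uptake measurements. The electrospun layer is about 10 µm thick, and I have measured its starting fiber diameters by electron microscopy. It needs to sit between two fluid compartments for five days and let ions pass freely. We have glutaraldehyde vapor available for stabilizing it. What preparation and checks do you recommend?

Give the mesh a thick underlayer of polyvinylpyrrolidone (PVP) fibers before it meets the vapor. Aqueous glutaraldehyde also gives off water, which can weld bare gelatin into a sheet, and simply reducing the treatment leaves it soluble.

Electrospin about 175 µm of PVP, deposit the gelatin on it, and keep the pair desiccated. Start with 90 minutes over 25% glutaraldehyde at room temperature, in a closed vessel in a fume hood. The PVP turns into a film and appears to capture moisture that would otherwise swell the gelatin.

Secure the brittle stack in your holder while dry, with gelatin on the cell side. Then dissolve the PVP by immersion, quench for four hours in 2 M glycine, rinse twice in buffered saline, and equilibrate in medium.

Support for this method is limited, and your fish gelatin may respond differently. Image both faces and measure about 100 fibers before and after exposure, with and without backing. Look for unchanged diameters on top, and confirm that a spare survives five days in medium.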